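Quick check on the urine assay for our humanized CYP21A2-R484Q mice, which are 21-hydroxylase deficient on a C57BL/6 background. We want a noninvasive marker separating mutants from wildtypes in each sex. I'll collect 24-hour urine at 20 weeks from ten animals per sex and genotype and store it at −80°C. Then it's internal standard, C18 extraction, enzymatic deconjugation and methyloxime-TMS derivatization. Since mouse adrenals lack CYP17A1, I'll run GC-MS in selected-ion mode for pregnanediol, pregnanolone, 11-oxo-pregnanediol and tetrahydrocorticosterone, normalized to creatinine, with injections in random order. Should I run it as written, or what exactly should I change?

Urinary steroid profiling for 21-hydroxylase deficiency was built on humans, and a short target list works there because both the accumulating precursors and their excreted products are known. This proposal correctly adjusts the first part. Without adrenal CYP17A1, progesterone should accumulate in place of 17-hydroxyprogesterone. However, it still assumes that mice dispose of progesterone and corticosterone as humans do.

That assumption is weak. The four targets are conventional products of human reductive metabolism, predominantly with 3α,5β stereochemistry. Mice differ in their ring and side-chain reduction and hydroxylate steroids extensively, including at positions 6, 15 and 16. Excess progesterone may therefore emerge mainly as more highly hydroxylated pregnanes, with different ions and retention times. Tetrahydrocorticosterone may likewise represent little of the corticosterone output. Because the hepatic enzymes are strongly sex-dependent, a useful marker in females could fail in males.

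Selected-ion acquisition makes this omission unrecoverable from the data. The chosen channels could show only traces while large genotype differences pass through the column unrecorded. Full scanning sacrifices some sensitivity, but a practical marker should be reasonably abundant, and the spectra allow unexpected peaks to be characterized.

The remaining design is reasonable. C18 extraction, deconjugation and methyloxime-TMS derivatization suit a broad range of neutral steroids. Full-day collection averages over circadian variation, and comparisons within sex remove the main creatinine confound. Ten animals per group should reveal a separation large enough to be useful, while frozen storage and randomized injections address degradation and drift.

Replace the four-target selected-ion method with full-scan GC-MS, keeping the collection and preparation as written. Choose markers separately for each sex, including hydroxylated progesterone metabolites in the search, and confirm their identities before fixing a targeted panel. I consider it a substantial risk, though not a certainty, that the present list would miss the best discriminating steroids.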